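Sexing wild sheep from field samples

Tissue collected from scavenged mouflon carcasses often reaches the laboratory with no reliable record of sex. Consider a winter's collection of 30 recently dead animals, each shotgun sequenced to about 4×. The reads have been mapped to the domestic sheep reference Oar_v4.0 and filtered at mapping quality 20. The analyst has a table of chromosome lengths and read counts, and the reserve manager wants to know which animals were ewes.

Convert counts to reads per base, then form the 26 X-to-autosome ratios. Their mean is Rx, with confidence limits Rx ± 1.96 × SD/√26.

Always plot Rx before classifying. On this reference, females fall near 0.74 and males near 0.42, however deeply sequenced, so the human requirement of exceeding 0.80 leaves ordinary ewes unassigned. Find the two clusters and draw your boundaries inside their gap. Start with a lower limit above 0.65 for XX and an upper limit below 0.50 for XY. These boundaries are tentative, so verify them with animals of known sex.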